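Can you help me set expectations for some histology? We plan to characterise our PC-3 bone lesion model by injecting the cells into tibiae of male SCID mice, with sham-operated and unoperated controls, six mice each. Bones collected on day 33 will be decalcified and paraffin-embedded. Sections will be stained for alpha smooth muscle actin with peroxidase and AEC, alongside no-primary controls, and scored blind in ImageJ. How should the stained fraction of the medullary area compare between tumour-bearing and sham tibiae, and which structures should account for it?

Let's sketch the sham marrow first. We have packed blood-forming cells, thin-walled sinusoids with little or no smooth muscle coat, and a few arteries and arterioles that stain as sharp rings. Surgical repair brings in actin-positive cells, but that should have largely settled by day 33. Next to it we draw the PC-3 lesion, where osteolytic tumour replaces marrow and its sinusoids, recruiting vessels coated with mural cells and some activated fibroblasts.

Could the SCID background erase that contrast? It would have to prevent most of this recruitment. These mice lack functional T and B cells, but retain macrophages, platelets, pericytes and fibroblasts, along with the PDGF and TGF-beta signalling that drives the response. The magnitude might differ with intact immunity, but we have little reason to expect a different direction.

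We might also worry about false colour from marrow peroxidase or, with a mouse primary, endogenous immunoglobulin. SCID mice have very little immunoglobulin, a routine peroxide block handles most peroxidase, and our no-primary sections will reveal what remains.

So we should expect a clearly larger stained fraction in tumour-bearing tibiae, with sham close to unoperated bone. As a rough guide, controls might be around one percent or less and lesions severalfold higher, still a minority of the medullary area. The signal should lie chiefly in the walls of arteriole-like and other small vessels within and around the tumour, with a variable contribution from spindle-shaped myofibroblasts. The PC-3 cells themselves should be essentially negative.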